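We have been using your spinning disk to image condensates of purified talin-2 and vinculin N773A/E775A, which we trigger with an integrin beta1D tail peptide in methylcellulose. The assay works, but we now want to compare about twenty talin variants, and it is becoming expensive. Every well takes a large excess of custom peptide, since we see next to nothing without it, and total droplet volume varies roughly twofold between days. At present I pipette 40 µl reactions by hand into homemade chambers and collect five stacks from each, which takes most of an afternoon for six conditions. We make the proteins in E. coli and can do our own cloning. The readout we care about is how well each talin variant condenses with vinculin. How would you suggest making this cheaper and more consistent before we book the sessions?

I would add K944Q/R945Q/K1061Q to your vinculin and drop the peptide. N773A/E775A weakens only one of two head-tail contacts. Disrupting both lets vinculin condense closed talin-2 in low salt with methylcellulose, though check this in your buffer. It also suits your readout, since peptide condenses talin without vinculin.

If you still need peptide, make it in E. coli as a cleavable His-SUMO fusion. Check one large batch against the synthetic peptide, then titrate to the lowest concentration giving a plateau. Fusing it to talin needs validating and may mask differences in activation.

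Move to 10 to 20 µl reactions in sealed, passivated, low-volume 384-well glass plates with automated acquisition. Use single-use protein aliquots and one master mix, since viscous methylcellulose pipettes poorly. Match salt carryover, start reactions with a multichannel, and fix the temperature and imaging time.

Run a twofold dilution series of each variant at constant vinculin, with wild type on every plate. Compare the threshold concentration for condensation, which depends less on settling than droplet volume does. Pilot wild type on three days before booking everything.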